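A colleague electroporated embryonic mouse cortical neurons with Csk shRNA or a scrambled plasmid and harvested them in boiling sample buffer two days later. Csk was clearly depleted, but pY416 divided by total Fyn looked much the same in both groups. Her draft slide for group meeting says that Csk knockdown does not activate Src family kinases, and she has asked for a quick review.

Whole-lysate pY416 combines kinase at the plasma membrane, where Csk acts, with internal kinase that may never respond. Her blot therefore cannot exclude local activation.

She should label fresh, intact cultures with cold sulfo-NHS-biotin, quench with glycine, and lyse in 1% Triton X-100 with phosphatase inhibitors and no SDS, preserving the kinases' association with surface proteins. After saving input, she should capture on streptavidin and compare pull-down pY416 / input pY416 between paired cultures. A stronger pull-down signal with steady input would support activation near the membrane.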